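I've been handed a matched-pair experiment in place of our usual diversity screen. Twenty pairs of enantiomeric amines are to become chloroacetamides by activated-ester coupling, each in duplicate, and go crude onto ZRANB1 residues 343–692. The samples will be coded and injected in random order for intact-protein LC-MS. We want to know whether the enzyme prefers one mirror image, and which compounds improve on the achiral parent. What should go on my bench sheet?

The most important line is that no hydroxylamine goes in. I would normally use it to clear the excess ester, but this stretch of ZRANB1 loses its MS signal with quenched chloroacetamide libraries. My basis is what turns up in screening, with no controlled comparison to cite, and I am acting on it. Pairing and randomising cannot rescue samples that lack a protein peak. Nor does it help that OTUD5 tolerates the quench, since that choice has to be made for each protein.

For every reaction I'll pipette 20 µL of 10 mM amine in DMSO, followed by 20 µL of DMSO carrying N-(chloroacetoxy)succinimide at 2 equivalents and diisopropylethylamine at 3. DMSO-only and reagent-only samples get codes like everything else. At 1 hour I'll check conversion by LC-MS, paying attention to whether partners match, because unequal yields could pass for a stereochemical preference.

The mixtures are nominally 5 mM, so a hundredfold dilution gives the 50 µM I need. Protein will be 0.5 µM in 25 mM HEPES pH 7.5 with 50 mM NaCl. Everything, including the parent, sits for 24 hours at 4 °C before injection.

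What do I give up by skipping the quench? Live ester can acylate amines on the protein and may exaggerate labelling. The reagent-only samples will show me what the reagents do alone. I'll throw out any compound that adds twice or more, and I won't set these percentages beside numbers from quenched plates. A gap between partners only nominates that pair for testing in pure form.

So the sheet will specify 80 unquenched reactions plus controls. Wherever a single labeller beats the parent on ZRANB1, I'll request both enantiomers purified and measure the preference again with those.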